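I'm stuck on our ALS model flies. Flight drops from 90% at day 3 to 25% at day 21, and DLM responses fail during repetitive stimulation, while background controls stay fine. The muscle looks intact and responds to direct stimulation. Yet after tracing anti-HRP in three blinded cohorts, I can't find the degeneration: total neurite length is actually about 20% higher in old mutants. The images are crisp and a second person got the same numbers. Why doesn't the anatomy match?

My best bet is that the synapses are failing and total length is hiding it. Anti-HRP labels neuronal membrane whether or not it carries intact synapses, and DLM arbors in aging, poorly flying mutants can lengthen while losing synaptic markers, so your 20% increase could well be real. The direction varies with background and perturbation, so make markers your main readout. I'd consider these explanations in order:

1. Terminals are losing synaptic components while neurites persist or grow. Co-stain HRP with Synapsin and postsynaptic dPak. Identify boutons in HRP alone, or you'll miss those that have lost Synapsin, then score the fraction positive for each marker using thresholds fixed from young controls. For active zones, stain Brp (nc82) and a glutamate receptor marker such as GluRIIC, then count apposed puncta per muscle area and the fraction of receptor clusters lacking Brp.
2. Thin sprouts or fragments are masking the loss of mature branches. Reanalyze your existing stacks for caliber, branch number and continuity, then add Futsch (22C10). Check fiber dimensions too if length is normalized to area, since slight atrophy inflates density.
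3. The defect is functional, either at the terminal or upstream. Compare giant fiber stimulation with direct thoracic motor neuron stimulation at 100 Hz. If bypassing the circuit restores following, look at the central synapses. Otherwise, suspect motor axon conduction or release.

Start with the marker stains at days 3, 10 and 21, using about ten flies per genotype and age, with the fly as your replicate. Test whether mutants lose more with age than background controls do. If markers and apposition are normal and the failure is peripheral, use EM to examine vesicles and mitochondria. Synaptic failure can precede neurite loss, so there may be no degeneration to find yet.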